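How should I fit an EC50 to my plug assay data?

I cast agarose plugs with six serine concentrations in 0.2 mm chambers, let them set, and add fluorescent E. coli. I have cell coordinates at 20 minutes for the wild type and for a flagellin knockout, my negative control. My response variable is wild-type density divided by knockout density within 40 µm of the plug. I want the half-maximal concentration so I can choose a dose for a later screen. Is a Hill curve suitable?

It may be, but replace your denominator first. Non-swimmers added around a set plug can be almost absent beside it, reaching bulk density only farther out. As their count approaches zero, your ratio grows without limit. Small loading differences could then determine your fitted EC50.

The likely reason is a stagnant, cell-free layer that the incoming suspension fails to displace, however well you mix it. Crossing takes roughly t = w²/(2D). For an illustrative 50 µm layer, that means nearly two hours for non-swimmers (D about 0.2 µm²/s), but seconds for swimmers (effectively a few hundred µm²/s). Even swimmers indifferent to serine would look attracted.

1. Run wild type with buffer plugs, and a swimming mutant lacking the serine receptor Tsr with serine plugs. Neither should accumulate appreciably. The mutant also controls for serine metabolism.
2. Image these alongside your dose series at 20 minutes, on opposite sides of about four plugs per condition.
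3. Put zero at the visible gel edge, regardless of where cells begin.
4. Calculate density in bands of 10 µm or less, and divide each profile by its far plateau.
5. Average over your 40 µm window, then divide the wild-type serine value by the wild-type buffer value. Using the Tsr mutant as the denominator should give a similar answer.
6. If this enrichment rises and saturates, fit E(c) = 1 + A·cⁿ/(EC50ⁿ + cⁿ), where A is the amplitude and n the Hill coefficient. Treat plugs as replicates, and remember that c is the concentration cast into the plug.

The gap was reported in one chamber design, with no tested mechanism or general width, so check yours. Load knockouts around a buffer plug and find where density reaches half its plateau. A loading gap should be present immediately and exclude cell-sized beads too. If swimmers also stay out, suspect a gel skirt or misplaced edge. If it widens, suspect flow.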